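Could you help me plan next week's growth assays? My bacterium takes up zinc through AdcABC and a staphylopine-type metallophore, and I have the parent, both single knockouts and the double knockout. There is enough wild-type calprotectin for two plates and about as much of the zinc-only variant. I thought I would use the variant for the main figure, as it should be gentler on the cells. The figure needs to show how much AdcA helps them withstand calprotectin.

Build the main figure on the wild-type protein. Although the variant binds half as much zinc, it may be harder on your adcA knockout relative to the parent. The manganese and iron it leaves behind seem to impede the metallophore route on which that knockout depends. You could end up plotting a defect that native calprotectin does not cause.

First, settle on one medium without excess manganese, and use part of a plate to find doses running from no effect to strong inhibition of the parent.

Next, grow all four strains across that range. After blank subtraction, divide each treated density by the same strain's untreated density to obtain R, and plot 1 − R(mutant)/R(parent) against dose. If adcA stays near zero but the double knockout does worse than either single, the systems overlap.

Finally, give the variant its own panel, showing whether AdcA matters while other metals remain available. The mechanism is unproven, so before claiming interference, raise manganese and iron one at a time at constant zinc and protein, and look for a wider gap.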